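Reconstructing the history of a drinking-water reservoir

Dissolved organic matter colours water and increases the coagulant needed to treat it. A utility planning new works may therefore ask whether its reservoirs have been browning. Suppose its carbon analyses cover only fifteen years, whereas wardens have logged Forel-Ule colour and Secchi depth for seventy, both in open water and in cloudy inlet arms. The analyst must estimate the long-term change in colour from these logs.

Begin by determining which classes the wardens had available. Older kits may have held the Forel series (1-11) without the browner Ule series (12-21). Class 16 water would then read at least five classes too low, yet pass a range check. Completing the kit would imitate browning, and an outlier filter might remove the few correct early values.

Pool sites that shared equipment and select turbid samples, initially those with Secchi depths no greater than 2 m. For every year, calculate the expected number of Ule readings as n × p. Here n counts that year's turbid samples, and p is the fraction of comparable samples reaching 12 in full-scale years. Finding almost none when many are expected indicates probable capping, whether or not the logs mention equipment.

Remove such periods whole, since deleting only turbid rows biases them towards clear water. Start the trend when Ule classes become regular, disregarding isolated earlier appearances. If too few years survive, analyse Secchi depth instead.

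Evidence for this procedure is limited, so verify it by comparing periods at matched transparency, site and season.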